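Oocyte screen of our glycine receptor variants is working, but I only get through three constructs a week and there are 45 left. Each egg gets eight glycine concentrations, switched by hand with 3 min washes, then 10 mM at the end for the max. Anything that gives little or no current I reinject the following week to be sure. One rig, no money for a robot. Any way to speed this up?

Yes, triage first and save full curves for the variants that need them. Eight washes cost 24 minutes per egg, even when the construct is dead or normal.

- Inject 10 to 12 constructs per batch, with wildtype. Test each egg at roughly the wildtype EC20 and EC80, then 10 mM. Three or four eggs per construct should sort them into normal, shifted and barely responding, though subtle shifts may slip through.
- Stop reinjecting automatically. If several eggs are silent while that batch's wildtype works, try 100 mM glycine on the spot, with an uninjected control, and check the cRNA on a gel. Binding-site variants may miss even that, so finish with 30 µM ivermectin, which acts at a separate site (pilot it on wildtype, and clean the chamber afterward, as it sticks). A response indicates surface receptors with impaired glycine activation, while silence is inconclusive. Confirm the remaining negatives together in one final batch, ideally with a surface expression assay.
- For shifted variants, use five or six concentrations around the estimated EC50. Wash until the baseline recovers, often within a minute at low concentrations, after checking on wildtype that repeat responses match.
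- Try cumulative applications without washes if you need full curves for everything. Keep that protocol only if wildtype gives your usual EC50, since desensitization and chloride shifts can distort it.

Make all the cRNA up front and stagger injections so that eggs are ready every recording day. The first pass should then take four or five weeks.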